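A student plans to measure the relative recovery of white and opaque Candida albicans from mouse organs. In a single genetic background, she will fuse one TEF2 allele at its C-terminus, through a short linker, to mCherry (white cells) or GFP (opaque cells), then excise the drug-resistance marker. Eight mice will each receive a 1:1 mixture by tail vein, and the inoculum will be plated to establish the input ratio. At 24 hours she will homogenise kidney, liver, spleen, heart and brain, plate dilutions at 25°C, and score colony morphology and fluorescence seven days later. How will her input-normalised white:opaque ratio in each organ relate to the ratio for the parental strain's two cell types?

If I follow an opaque cell from its cool culture into the tail vein, it warms to 37°C at once, meets phagocytes and lodges in an organ within minutes. Over the next day it may die, divide or switch to white. Warmth favours switching, although host CO2 and low oxygen can stabilise the opaque state. Could I lose track of it? Its descendants keep the GFP gene, and TEF2 is strongly expressed in both states, so a switched cell gives a green colony with white morphology. Homogenisation is brief, and plating at 25°C largely preserves either state. An untagged opaque cell would face the same pressures, so switching is part of the biology being measured.

I also wonder whether the cell feels its tag. It is making an abundant translation factor with a bulky attachment, but it retains an untagged TEF2 allele and TEF1, and the resistance marker is gone. Its white competitor carries a very similar load, so only the difference between GFP and mCherry matters much. Even a 2% growth difference per doubling, over roughly five to ten doublings, would shift the ratio by only about 10 to 20%. That is small beside a severalfold difference between cell types.

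I therefore expect her input-normalised ratios to approximate the parental ratios in each organ, including any organ-specific advantage. She should use colour to count descendants of the injected white and opaque cells, and morphology to identify their state at recovery and reveal switching.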